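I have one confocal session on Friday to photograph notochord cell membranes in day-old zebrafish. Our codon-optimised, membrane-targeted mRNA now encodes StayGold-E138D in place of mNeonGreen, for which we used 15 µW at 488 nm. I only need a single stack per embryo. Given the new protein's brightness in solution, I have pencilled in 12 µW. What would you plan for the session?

Plan on 30 µW. In embryos like yours, E138D gives about half of mNeonGreen's signal, mBaoJin is also dimmer, and mStayGold only draws level. Solution values omit how much fluorescent protein the animal accumulates, so even your modest cut would badly underexpose. These variants excel at resisting bleaching, which leaves ample room for one stack. Because the doubling is approximate, co-inject both green constructs separately with equally tagged mScarlet3 mRNA and image at identical settings. Divide E138D's mean background-subtracted green/red ratio by mNeonGreen's, then divide 15 µW by the result.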